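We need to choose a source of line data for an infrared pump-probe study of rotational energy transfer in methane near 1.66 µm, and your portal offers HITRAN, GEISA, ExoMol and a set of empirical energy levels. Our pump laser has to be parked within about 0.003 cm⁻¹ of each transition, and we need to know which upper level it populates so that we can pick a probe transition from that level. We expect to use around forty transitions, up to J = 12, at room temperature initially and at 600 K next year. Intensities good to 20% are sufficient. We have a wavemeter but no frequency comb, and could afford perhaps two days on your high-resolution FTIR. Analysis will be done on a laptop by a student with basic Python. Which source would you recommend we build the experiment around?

Build it around HITRAN. At 1.66 µm you will be pumping the 2ν₃ band, whose strong lines up to J = 12 are well studied, have upper-state assignments and are generally known to better than your 0.003 cm⁻¹. The intensities comfortably meet your needs, and your student can download and simulate everything on a laptop with HAPI, HITRAN's Python package.

Take ¹²CH₄ from about 5850 to 6150 cm⁻¹ and shortlist sixty strong, fully assigned lines, preferring position uncertainty codes of 4 or higher (better than 0.001 cm⁻¹). Simulate them at your pressure and keep the cleanest forty. Blending is the main difficulty, because each J splits into closely spaced components and the Doppler full width is about 0.019 cm⁻¹ at room temperature and 0.026 cm⁻¹ at 600 K. Screen at both temperatures now so that the same lines serve next year.

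Use the empirical levels to check each upper energy, calculated as lower energy plus line position. Match on J, symmetry and energy, since other labels can differ between sources. Differences between these levels can also supply probe frequencies that HITRAN lacks, so confirm that each pump has a usable probe before committing to it.

ExoMol is the better choice for spotting hot-band interference at 600 K and for predicting probes to unmeasured levels, but expect to scan for any line whose position is purely calculated. GEISA would serve if you already used it, but it shares many sources with HITRAN and adds little here.

Your wavemeter may be the tighter limit, since 0.003 cm⁻¹ is 90 MHz. Send a few percent of the pump through a reference cell holding a few torr of methane, and centre or lock the laser on the absorption itself. I would save the FTIR days for a heated-cell spectrum at 600 K, where the databases are least complete.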